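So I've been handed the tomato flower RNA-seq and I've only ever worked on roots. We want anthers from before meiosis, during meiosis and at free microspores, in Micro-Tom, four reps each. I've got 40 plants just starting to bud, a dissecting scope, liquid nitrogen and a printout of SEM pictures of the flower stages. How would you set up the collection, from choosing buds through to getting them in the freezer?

I'd collect by bud length, calibrated against anther squashes, because your SEM pictures can't show what the cells inside are doing.

1. Measure about 25 buds spanning 1 to 6 mm and squash an anther from each in acetocarmine. Borrow a compound microscope to score them at 400×. As starting guesses, try under 2 mm for premeiosis, 2 to 3.5 mm for meiosis and 4 to 5 mm for free microspores.
2. Set three size windows with gaps between them. Record anther length too, as it's usually the better predictor.
3. Assign the plants randomly to four groups of ten, each supplying one replicate of every stage.
4. Harvest within the same two hours each day, spreading stages and replicates across days.
5. Pick one bud at a time, measure it and remove the anthers with clean fine forceps over a chilled dish. Put one in 3:1 ethanol:acetic acid for checking, and freeze the rest within two minutes in an RNase-free tube standing in liquid nitrogen.
6. Store at −80 °C and pool after confirming stages. Start with about 20 buds per premeiotic replicate and 10 for later stages.

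Do a trial extraction on the smallest anthers this week, aiming for 500 ng with a RIN of 8 or more. Remove open flowers and fruit to keep buds coming.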